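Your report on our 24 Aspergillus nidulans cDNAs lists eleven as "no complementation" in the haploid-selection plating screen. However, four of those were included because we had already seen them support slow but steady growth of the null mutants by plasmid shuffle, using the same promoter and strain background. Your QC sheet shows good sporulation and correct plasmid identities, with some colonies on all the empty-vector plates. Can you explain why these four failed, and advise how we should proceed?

The likeliest explanation is that our screen missed weak complementation, which can happen even when the yeast gene control works. Your shuffle asks whether growing cells can keep dividing with the Aspergillus protein, whereas our screen requires spores to germinate under several simultaneous selections and produce visibly more colonies than empty vector. All eleven should be treated as "not detected by haploid selection," which does not overturn your result.

There are three explanations worth separating, in this order:

- Rescued colonies may have been too small at scoring, or hidden by background. Empty-vector colonies are typically diploid or aneuploid escapees that retain the yeast gene and grow quickly. Longer incubation and genotyping may reveal true rescue.
- The proteins may support vegetative growth but not germination, or not growth on the selection medium. Good sporulation doesn't test this, because the diploid still has a wild-type copy. Rich medium may help, but a germination defect makes shuffle the appropriate assay.
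- Less likely, the shuffle survivors may retain the yeast gene through recombination or a ura3 mutation in the covering plasmid. If you haven't already, exclude this by PCR within the yeast coding sequence.

How much plating misses varies between setups, so we should check by dissecting all eleven, with empty vector and yeast gene controls. We would start with twenty tetrads each on YPD, allow a week, and continue until about fifteen wild-type spores carry the plasmid. Recurring small or third spores count as rescue if they resist G418 and depend on the plasmid (for URA3, Ura+ and 5-FOA-sensitive). Spores that stall despite a verified shuffle would indicate a germination or outgrowth defect.

Meanwhile, the quickest check is to streak your verified shuffle strains on our base medium, omitting selections they lack markers for, and see how long colonies take to appear. We can also replate the four alongside both controls, scoring through day ten at 25 and 30 °C. The small, late colonies are the ones to test for absence of the yeast gene and dependence on the plasmid.

I would report the verified four as partial complementers by plasmid shuffle, listing plating and dissection results separately. Call any of the other seven negative only if dissection yields no rescued spores while the yeast gene rescues. I would also shuffle those, to bypass germination.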